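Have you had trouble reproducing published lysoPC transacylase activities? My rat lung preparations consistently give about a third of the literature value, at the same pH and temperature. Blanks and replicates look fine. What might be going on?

My best bet is a difference in substrate conditions or the fraction assayed, since a consistent threefold gap suggests something systematic. I have no bench experience of my own, but would check these in order.

1. Substrate availability may differ. The reaction uses two lysoPC molecules and competes with hydrolysis, so with the soluble lung enzyme, low concentrations favour fatty acid release. Match the published acyl species, albumin and lysoPC-to-protein ratio, then try roughly 25 to 400 µM.

2. Your fraction may be less enriched. The lung activity is largely soluble, so compare the 100,000 g supernatant, and perfuse the lungs well, because blood protein lowers specific activity.

3. The calculations may differ. PC made from acyl-labelled lysoPC carries twice the substrate's molar radioactivity, and reporting lysoPC consumed rather than PC formed also gives a factor of two. If you add little substrate to membrane-rich fractions, measure their endogenous lysoPC and correct for it, since it dilutes the label and lowers the apparent rate.

4. You may be losing activity or missing the initial rate. Compare fresh with stored material, and halve both time and protein.

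Check the arithmetic first, then run one substrate curve with fresh cytosol, measuring both fatty acid and PC. Plenty of fatty acid with little PC points to substrate conditions, whereas low amounts of both implicate the preparation. If the gap persists with linear rates and good PC recovery, use your own baseline and report rat strain and age.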